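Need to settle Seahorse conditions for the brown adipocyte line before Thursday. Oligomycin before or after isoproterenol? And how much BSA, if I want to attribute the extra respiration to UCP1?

Inject oligomycin first, then isoproterenol, with 2% (w/v) fatty-acid-free BSA in the assay medium. Blocking ATP synthase first makes the isoproterenol response a measure of leak, while BSA mops up released fatty acids that would otherwise uncouple mitochondria independently of UCP1.

I'd use XF DMEM with 10 to 25 mM glucose, 2 mM glutamine and 1 mM pyruvate, adjusted to pH 7.4 after adding BSA. Take three baseline readings, then inject oligomycin (5 µM final, three cycles), fresh isoproterenol (1 µM, five to eight cycles), FCCP (three cycles) and rotenone plus antimycin A (2 to 5 µM each). Make the port solutions without BSA for reliable injection.

If you can fit in one pilot before Thursday, titrate FCCP from 1 to 10 µM, because albumin binds it strongly. Include some wells at 1% BSA in case 2% flattens the isoproterenol response, though less BSA allows more nonspecific leak.

Firm attribution still needs UCP1 knockout or knockdown cells, equally well differentiated, in which the response disappears. Without those, run vehicle wells, confirm UCP1 protein by western blot (some lines express very little), and call the result isoproterenol-stimulated uncoupled respiration.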